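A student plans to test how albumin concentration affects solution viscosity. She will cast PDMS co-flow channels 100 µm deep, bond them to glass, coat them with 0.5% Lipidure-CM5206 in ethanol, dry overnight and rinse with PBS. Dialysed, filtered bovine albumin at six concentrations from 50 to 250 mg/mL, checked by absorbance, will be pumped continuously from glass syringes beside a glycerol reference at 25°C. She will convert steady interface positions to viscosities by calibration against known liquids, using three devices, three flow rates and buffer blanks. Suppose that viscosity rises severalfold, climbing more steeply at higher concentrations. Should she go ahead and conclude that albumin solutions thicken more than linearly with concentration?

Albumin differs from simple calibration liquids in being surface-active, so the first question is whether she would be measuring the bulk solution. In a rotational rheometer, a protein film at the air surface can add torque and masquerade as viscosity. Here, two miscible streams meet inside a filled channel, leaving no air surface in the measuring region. Albumin also sticks to PDMS, and nothing here shows that the coating prevents it. Would it matter if the walls behaved as though untreated? Wall losses spoil experiments with dilute protein, such as growth factors, where the surface can take much of the supply. She pumps at least 50 mg/mL continuously, so the walls would saturate with no appreciable change in concentration. An adsorbed layer roughly ten nanometres thick is also negligible in a channel 100 µm deep.

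The other risks are covered. Mixing at the interface, shear thinning or channel bulging would make the answer vary across her three flow rates, and calibration accounts for geometry. Dialysis, filtration and absorbance guard against salt differences, large aggregates and concentration errors. A steepening rise is also what crowding should produce at these concentrations.

She should go ahead as planned and, given that result, conclude that albumin solutions thicken more than linearly from 50 to 250 mg/mL, in this buffer at 25°C.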